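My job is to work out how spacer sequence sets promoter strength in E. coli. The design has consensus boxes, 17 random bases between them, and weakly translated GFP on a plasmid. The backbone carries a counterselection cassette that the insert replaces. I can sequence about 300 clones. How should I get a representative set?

Empty vector would be the standard worry, but counterselection should remove it. What bothers me is inferring rules from whatever emerges from a recovery process. If losses depend on sequence, random sampling afterwards preserves the bias. Short-read genome drafts shed repeated tRNA genes like this, however deeply they are sequenced.

My plate is the draft, then, and very strong promoters could be its gaps. I'd underestimate the range, and might call a motif activating when it merely lets cells live.

Near-optimal libraries can lose most members before there is anything to pick, which favours dampening motifs. I can't count on weak translation, since the trouble probably lies in transcription or the transcript. So I'll first make promoterless and low-activity 15 bp spacer libraries alongside mine, with three assemblies each, equal DNA and one batch of cells. I'll compare yields and motifs in 48 clones apiece, and treat random picks as representative only if both match.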